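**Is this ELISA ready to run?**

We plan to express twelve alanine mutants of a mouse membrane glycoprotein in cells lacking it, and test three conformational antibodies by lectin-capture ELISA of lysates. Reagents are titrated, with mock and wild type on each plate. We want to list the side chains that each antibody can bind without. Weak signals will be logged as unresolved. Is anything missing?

**Best answer**

You're drawing conclusions from positive signals in extracted material, and extraction may give a flattering picture of a population. Mutants that pass in lysates can look globally misfolded in cells, for reasons nobody has pinned down. That matters whenever a pass is taken to mean that the fold tolerates the change.

It could well happen with your mutants, but your claim survives it. Every molecule of a given mutant lacks the original side chain. Even if the plate collects a well-folded minority, specific binding shows that the antibody can bind without that side chain, and a poor signal on cells couldn't undo the observation.

Run it as planned. Subtract mock, normalize to wild type, and list the substitutions that reproducibly retain binding after solubilization and lectin capture.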